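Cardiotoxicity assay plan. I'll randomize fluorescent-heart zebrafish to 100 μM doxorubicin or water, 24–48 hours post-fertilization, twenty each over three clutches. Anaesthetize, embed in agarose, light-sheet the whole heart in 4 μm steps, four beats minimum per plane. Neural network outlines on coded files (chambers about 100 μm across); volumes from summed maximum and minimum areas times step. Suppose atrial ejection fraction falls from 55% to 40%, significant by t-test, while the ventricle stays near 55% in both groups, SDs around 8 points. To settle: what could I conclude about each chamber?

Summing slice areas comes from imaging adult hearts, where slices are thin relative to the chamber and share a cardiac phase. About 25 planes per chamber easily satisfies the first condition. The second needs thought, because these planes are filmed separately and an embryonic heart shifts and contracts as a travelling wave. Summing each plane's extremes can therefore overstate ejection fraction.

Roughly, a chamber of 50 μm radius ejecting 55% moves its wall inward by 12 μm. A shift of several micrometres leaves the contracted outline inside the relaxed one and adds little error. By 48 hours the chambers are distinct, with much of the conduction delay lying between them, and four beats should capture each plane's extremes. Remaining phase differences might add a few points, largely in both groups. Producing a 15-point fall would require an implausibly large treatment-specific error.

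The other concern is mistaking a nonsignificant ventricular result for no effect. With twenty per group and SDs of 8, however, each difference has a standard error near 2.5 points and a 95% interval of about ±5. A ventricular loss approaching the atrial one would have been seen.

The supported conclusion is that doxorubicin lowers atrial ejection fraction by about 15 points (roughly 10–20), while ventricular ejection fraction is preserved to within about 5 points at this dose and time. Comparing each embryo's atrial-minus-ventricular value between groups should confirm the contrast. Because ejection fraction depends on loading, this describes pump function and does not establish that ventricular cells are uninjured.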